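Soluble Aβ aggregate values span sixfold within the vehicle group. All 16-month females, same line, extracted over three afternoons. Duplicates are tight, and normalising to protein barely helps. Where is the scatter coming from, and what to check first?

My best bet is the extraction, on top of real differences between mice. Tight duplicates only vouch for the plate, and protein normalisation won't correct for variable release of Aβ from plaques. First, plot the values by extraction afternoon, processing order and assay plate, which costs no sample.

1. Extraction differences are likeliest if values cluster by afternoon or drift with order. At 16 months, the insoluble pool usually dwarfs the soluble one, so slightly harder homogenisation or a trace of pellet can multiply the signal. A spin around 16,000 g also leaves large aggregates suspended, probably including fragments of diffuse plaques. Fix the buffer ratio, stroke count and time on ice, spin at about 100,000 g for an hour at 4 °C, and take only the upper three quarters of the supernatant. If you want those large aggregates included, keep to the slower spin and mix the collected supernatant while aliquoting.

2. Biological variation is likeliest if there is no batch pattern. Severalfold differences can be real in APP mice. Compare with insoluble Aβ from the pellets or plaque load in the other hemisphere, and check litter and zygosity. Tracking with burden supports biology, although carryover can also scale with it.

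3. Dissection may vary, with differing amounts of plaque-poor tissue diluting the cortex and hippocampus. Check tissue weights for outliers and use fixed landmarks.

4. Storage or assay effects can shift both duplicates together. Use single-use aliquots in low-binding tubes, match thaw counts, and confirm that two or three dilutions give the same corrected value.

For the quickest bench test, take the three highest and three lowest extracts, respin half of each at 100,000 g, and run both halves on one plate. If the highs fall disproportionately, the scatter lies in pellet carryover or suspended aggregates. If they hold, extract remaining tissue from those mice in a single session. A shrinking spread implicates the original preps, while the same spread and ranking point to the animals.

If it proves biological, keep all the mice, analyse log-transformed values and size the groups for that variance. In either case, balance treatment groups across extraction days, and include a portion of pooled, minced tissue in each batch.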